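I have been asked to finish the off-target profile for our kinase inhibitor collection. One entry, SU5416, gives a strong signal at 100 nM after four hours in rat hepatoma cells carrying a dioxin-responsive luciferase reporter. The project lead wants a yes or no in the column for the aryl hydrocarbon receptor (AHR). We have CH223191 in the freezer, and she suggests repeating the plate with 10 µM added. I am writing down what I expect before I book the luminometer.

What catches my eye is the particular pairing. CH223191 blocks TCDD well, but SU5416 largely escapes it in short hepatoma reporter assays. I should expect the combination to read close to SU5416 alone, despite the hundredfold excess. If I entered "no" on that basis, I would mislabel a compound that binds AHR and needs it to signal. With binding in the low nanomolar range, 100 nM may also be saturating.

The evidence for this escape is thin and other labs' results are mixed, so I need to check our rat line. After a time course and dose-response curve, I will titrate the antagonist against fixed SU5416, with 1 nM TCDD alongside to show that blockade works. Then I will titrate SU5416 to below its EC50, with and without 10 µM antagonist. I will report retention as (combination − antagonist alone) / (SU5416 alone − vehicle), with a confidence interval.

If retention is high, the yes or no must come from AHR-deficient cells compared with receptor-restored ones, backed by competitive binding. I will ask about those cells today.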